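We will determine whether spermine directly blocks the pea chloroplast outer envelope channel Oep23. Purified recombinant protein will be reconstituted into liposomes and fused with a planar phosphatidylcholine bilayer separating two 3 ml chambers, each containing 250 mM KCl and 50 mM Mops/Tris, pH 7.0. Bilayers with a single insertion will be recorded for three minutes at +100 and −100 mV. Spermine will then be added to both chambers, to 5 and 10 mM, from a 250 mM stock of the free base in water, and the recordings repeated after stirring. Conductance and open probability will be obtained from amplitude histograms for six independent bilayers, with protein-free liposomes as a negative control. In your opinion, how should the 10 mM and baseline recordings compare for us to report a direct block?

Spermine free base has four amines and takes up three to four protons per molecule near neutrality. At 10 mM it therefore consumes roughly 35 mM of protons, while 50 mM Mops at pH 7.0 has only about 30 mM left in its acid form. Even with help from Tris, I estimate that the bath will reach roughly pH 7.5 at 5 mM and pH 8 or above at 10 mM.

A shift that large can alter a channel's charge, conductance and gating, and it will grow with dose just as a block would. Protein-free liposomes cannot reveal this. As designed, no difference between the 10 mM and baseline recordings would establish direct block.

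Titrate the stock to pH 7.0, or use neutralised spermine tetrahydrochloride, and confirm the chamber pH. Include a KCl control of matched conductivity, since the added salt can raise the current modestly. Direct block would then be supported by a concentration-dependent fall in current amplitude or open probability across the six bilayers, ideally voltage dependent and reversed by washout.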